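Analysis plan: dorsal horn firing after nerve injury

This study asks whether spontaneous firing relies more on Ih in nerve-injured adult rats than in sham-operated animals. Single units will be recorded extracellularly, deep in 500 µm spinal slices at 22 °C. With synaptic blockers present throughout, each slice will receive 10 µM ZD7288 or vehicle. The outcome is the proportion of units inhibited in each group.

Treatment will last 90 minutes, and inhibition will mean a rate during minutes 85–90 no higher than 20% of the rate in synaptic blockers alone. Earlier windows will not be used, because block can need 70–90 minutes to approach completion here, and dependent units would be missed in both groups.

As support for this timing is limited, we will first measure Ih by voltage clamp at the same depth, temperature and flow. If fractional block, 1 − I(t)/I(baseline), has not settled near one by minute 85, drug and vehicle exposures will both be extended.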